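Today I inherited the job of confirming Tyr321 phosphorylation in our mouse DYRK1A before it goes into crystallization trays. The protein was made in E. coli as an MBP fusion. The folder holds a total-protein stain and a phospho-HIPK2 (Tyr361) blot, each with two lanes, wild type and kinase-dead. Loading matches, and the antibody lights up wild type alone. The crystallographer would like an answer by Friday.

There is no Y321F lane. The only negative control has lost all its autophosphorylation, so nothing here distinguishes Tyr321 from any other tyrosine. Worse, this HIPK2 antibody is known to see bacterial Y321F protein. That observation is only qualitative, so I cannot guess what fraction of our band belongs to the loop.

What would a convincing blot take? I would induce all three constructs together and try other site antibodies beside a general phosphotyrosine one. I would use the dead lane as baseline and scale to total fusion protein, dropping lanes with hardly any. Persistent Y321F signal would disqualify an antibody. Taking wild type minus Y321F would not help, as the mutation can shift activity as well. An empty Y321F lane would persuade me only if that protein still phosphorylated itself somewhere else.

Cloning will take too long, and the residue really matters here, so I will submit this batch for tandem mass spectrometry. Meanwhile, I can tell the crystallographer that it contains kinase that folded and autophosphorylated on tyrosine, with the position still unconfirmed.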